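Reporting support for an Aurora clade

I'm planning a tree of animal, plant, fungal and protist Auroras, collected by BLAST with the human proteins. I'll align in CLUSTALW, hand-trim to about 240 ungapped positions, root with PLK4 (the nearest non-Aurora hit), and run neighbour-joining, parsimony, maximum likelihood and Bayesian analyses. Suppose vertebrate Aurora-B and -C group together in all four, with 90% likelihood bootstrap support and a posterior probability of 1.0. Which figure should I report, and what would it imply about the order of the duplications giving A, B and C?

The two figures measure different things. The bootstrap shows how often the clade is recovered when alignment columns are resampled, while the posterior is its probability given the model, priors and data. Posteriors commonly run higher, so 90% and 1.0 are quite compatible, and the bootstrap is the more conservative. Agreement among four methods shows that the grouping does not depend on one algorithm.

Reading an order of duplications requires a root, and PLK4 is distant enough that its long branch could attach in the wrong place. To overturn this result, however, the true root would have to lie within the B/C group, which is not credible for a family spanning plants, fungi and protists. A misplaced PLK4 might rearrange those deep lineages, but the non-vertebrate Auroras themselves provide much closer references for orienting the vertebrate branches. The outgroup choice therefore leaves this inference intact.

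Report both values at the node, labelled as likelihood bootstrap and posterior probability (90%/1.0), and state that neighbour-joining and parsimony recovered the same clade. If there is room for only one, use the 90%. The result is strong support for B and C being each other's closest paralogues: an earlier duplication separated Aurora-A from the B/C ancestor, and a later one gave rise to B and C.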